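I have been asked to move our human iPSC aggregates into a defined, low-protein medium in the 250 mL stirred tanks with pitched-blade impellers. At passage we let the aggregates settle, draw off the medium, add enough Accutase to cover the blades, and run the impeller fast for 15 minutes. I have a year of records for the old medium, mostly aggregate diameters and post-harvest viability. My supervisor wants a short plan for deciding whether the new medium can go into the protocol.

Viability will not settle this, because it describes only the cells that reach the counter. After a medium change, stirring in enzyme can lose roughly a third to two thirds of a culture to lysis and sticky DNA while the remainder reads above 80% viable. Our tank also digests at low volume and high speed, so I need to know how many cells went into that step.

I will run one expendable tank beside one in the old medium.

1. With all aggregates suspended, I will withdraw 3 mL and record the volume left.
2. I will pellet the sample and give it 1 mL Accutase at 37°C for the same 15 minutes, flicking every five and triturating only at the end. The mean of three counts, divided by three, is my pre-harvest density.
3. I will harvest the tank as usual, looking for even turbidity and noting strings, clumps, or oddly clear liquid.
4. I will calculate recovery as 100% × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining culture volume).
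5. I will set the pass mark from replicate old-medium harvests and investigate anything below it, even if I have plenty to reseed.

Matching the enzyme time matters. If the tube yields far more per mL of culture, overdigestion alone cannot explain the gap, and I should suspect that the medium has left the cells sensitive to shear. A shorter digest might not help, and stirring away the last clumps could destroy more cells.

I would then compare slower stirring, gentle dissociation outside the tank, and several Pluronic concentrations during culture. Shear is a hypothesis and these fixes are unproven, so the old medium stays until one works.

I will sign off only after recovery, fold expansion, and morphology hold for at least three tank-to-tank passages with the intended harvest, with log cumulative expansion rising linearly over time.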